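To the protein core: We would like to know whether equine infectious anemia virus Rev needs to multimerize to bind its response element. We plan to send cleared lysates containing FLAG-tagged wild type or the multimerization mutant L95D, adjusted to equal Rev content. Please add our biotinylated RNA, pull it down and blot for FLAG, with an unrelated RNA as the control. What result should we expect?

Poor expression of the mutant is the usual concern, but your matched inputs cover that.

We did pause over the use of one substitution to isolate one function, because any second loss that affects the readout gets charged to the first. In a bacterial kinase, for instance, replacing tyrosine to prevent phosphorylation probably also breaks a subunit contact, and so misleads about what the phosphate does. L95D does have a second loss, nuclear localization, which makes it fail in cellular export assays even on short transcripts that tolerate poor multimerization.

For that to mislead, however, Rev must need to enter a nucleus to meet its RNA. You are mixing the two in a lysate, so you need neither the added localization signal nor the E109K substitute that an export assay would call for. Send L95D as it is. Expect both proteins to come down with the response element, since this mutant retains that binding in lysates.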